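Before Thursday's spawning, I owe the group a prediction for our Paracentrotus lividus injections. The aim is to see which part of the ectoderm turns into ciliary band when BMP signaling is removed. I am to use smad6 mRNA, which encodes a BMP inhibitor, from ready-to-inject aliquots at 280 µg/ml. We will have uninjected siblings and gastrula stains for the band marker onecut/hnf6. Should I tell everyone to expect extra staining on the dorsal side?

Dorsal spread is only half of it. In this urchin, smad6 above about 220 µg/ml also suppresses Nodal targets, and onecut/hnf6 covers the entire ectoderm, as in a Nodal knockdown. That is my prediction for these aliquots. Mimicking BMP knockdown takes less than about 180 µg/ml, so I will dilute to 150.

I need two more in situ stains on injected embryos and siblings. I will fix just after swimming blastula for chordin, a direct ventral target of Nodal, and from mesenchyme blastula for the dorsal marker msx. Blocking either pathway removes msx, so chordin decides selectivity.

Normal chordin without msx justifies predicting dorsal spread alone. Weakened chordin means diluting further or using a morpholino against the BMP receptor Alk3/6. If both look normal, I will check the mRNA or raise the dose, then restain.

My benchmate asks, "What makes the high dose hit the ventral side, and would the answer change your plan?"

Excess Smad6 probably blocks the response to Nodal or cuts Nodal production, though that is unproven. Either would lower chordin, so the plan holds. I am injecting at 150 µg/ml with all three probes ready.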